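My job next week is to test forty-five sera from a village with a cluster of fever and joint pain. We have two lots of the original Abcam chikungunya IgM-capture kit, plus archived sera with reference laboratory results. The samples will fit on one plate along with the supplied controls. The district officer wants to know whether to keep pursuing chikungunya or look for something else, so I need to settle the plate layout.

A plate of negatives would redirect the whole investigation, and this kit can produce one falsely. Its positive and cutoff controls light up without antigen or detection antibody. In lots where the detection antibody is weak, patients lose their signal and the run still counts as valid.

The essential addition is a confirmed chikungunya IgM serum from the archive, run beside the village samples. I'll start by trying a low positive. If it stays positive on repeats with a working lot, I'll keep it, and if it wanders across the cutoff, I'll move up to a slightly stronger one.

That serum alone could pass while most cases are missed, so both lots get screened first. Eight positives spanning weak to strong and one negative seem a reasonable set. If both lots classify them correctly, I can use either. If only one does, I use that one. If neither does, the village sera need a different assay.

The officer gets no negatives from me until a screened lot has passed both its own controls and my archived serum on the same plate.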